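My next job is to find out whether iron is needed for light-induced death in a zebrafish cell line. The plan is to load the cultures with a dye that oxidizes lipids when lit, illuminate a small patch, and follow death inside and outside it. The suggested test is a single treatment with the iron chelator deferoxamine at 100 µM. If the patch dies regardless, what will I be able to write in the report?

I could write only that deferoxamine didn't protect it. I know of a system where going further gives the wrong answer. When light degrades the protective enzyme GPX4 in HeLa cells, 100 µM deferoxamine cuts spread to neighbors while the triggered cells go on dying. Yet the membrane-permeable chelator 2,2′-bipyridyl rescues both at that concentration. Whether this carries over to fish cells and a dye is an open question, and labs differ in what they see. If it does, I could overlook iron entirely.

So I need a direct comparison, with bipyridyl as the first alternative to try. I'll put vehicle and 100 µM of each chelator on the same plate, with unlit counterparts. My bipyridyl stock will be 100 mM, or 15.6 mg/mL, in the solvent DMSO. A thousandfold dilution leaves 0.1% DMSO, which I'll match everywhere. I'll start by adding the chelators 30–60 minutes early and won't wash them out. If either harms unlit cells, I'll cut its dose or exposure time.

The counting matters as much as the drugs. I'll outline the target cells before switching on the light, then make one curve of percent death over time for them and another for their neighbors. I'll compare areas under those curves across treatments. With a whole-field count, I could mistake less spread for some rescue inside the patch.

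If only bipyridyl protects the patch, I must make sure it hasn't simply disabled the trigger, for instance by reducing dye loading. It also binds metals besides iron, so I'll try the lipid antioxidant ferrostatin-1 at 3–5 µM before illumination to corroborate death by lipid oxidation. If neither chelator works, ferrostatin-1 and illuminated cells without dye will help me look for a different death or plain light damage.

I'll order bipyridyl now, keep deferoxamine if it saves the patch, and switch if only bipyridyl does and the controls agree.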